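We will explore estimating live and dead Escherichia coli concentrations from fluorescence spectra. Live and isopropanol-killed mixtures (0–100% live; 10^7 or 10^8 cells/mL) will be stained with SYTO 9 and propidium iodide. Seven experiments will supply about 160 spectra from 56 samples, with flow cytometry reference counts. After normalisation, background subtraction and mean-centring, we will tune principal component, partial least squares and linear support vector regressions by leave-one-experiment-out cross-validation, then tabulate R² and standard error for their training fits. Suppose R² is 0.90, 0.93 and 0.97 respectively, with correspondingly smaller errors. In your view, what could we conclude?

You could conclude that all three models fit these spectra well, with support vector regression fitting most closely. You could not yet say which predicts new samples best, or how accurately.

Cross-validation chooses the settings, but the tabulated figures come from data the final models have already seen. That matters here because the 160 spectra represent only 56 samples from seven experiments, and each spectrum offers many wavelengths with which to fit noise or day-specific staining. The optimism also differs between methods. Partial least squares uses the reference counts to choose components, so it naturally fits more closely than principal component regression with the same number, while support vector regression can draw on the whole spectrum. Gaps of 0.03 to 0.04 in R² could therefore vanish or reverse on new data.

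Tabulate the held-out errors for each experiment instead, ideally with tuning nested inside each training fold, and show the two cell densities separately. Prefer one method only if its advantage persists across the omitted experiments.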